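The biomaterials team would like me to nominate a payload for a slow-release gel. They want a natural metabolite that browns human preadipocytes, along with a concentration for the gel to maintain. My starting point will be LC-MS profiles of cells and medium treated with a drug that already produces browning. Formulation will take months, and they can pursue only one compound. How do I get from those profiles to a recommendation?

Everything they do depends on my shortlist containing an active compound. My instinct is to take whatever builds up in treated cells, but that is unsafe. In human preadipocyte cultures, a metabolite can go down inside, go up in the medium, and still produce browning when added. Its medium signal can also sit below the usual intensity threshold. Sorting for cellular increases would lose it, and checking the processed medium table would not bring it back.

First, I need a related drug, preferably with the same known target, and I must confirm that it does not brown these cells. One more treatment group is cheap beside months of formulation.

Second, I will profile cells and medium at baseline and after vehicle, browning drug or comparator, starting at 24 hours with six biological replicates.

Third, I will control the false discovery rate and strip out medium ingredients and changes that the medium produces alone.

Fourth comes the main decision. I will put first the metabolites altered by the browning drug and not by the comparator (Tukey test, p < 0.05), keeping decreases along with increases. Evidence that this specificity predicts activity comes from just one metabolite, so I will use it to order my tests.

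Fifth, I will pull each candidate's trace from the raw medium files and look beneath the cutoff.

Sixth, I will titrate each onto fresh cells, score browning against vehicle and a positive control, and measure viability. A positive result would not show that the drug acts through that metabolite, but the gel only needs a compound that works when supplied.

I will nominate the candidate that gives the strongest browning with viability intact, even if it fell in the treated cells, and take the gel's target concentration from that titration.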